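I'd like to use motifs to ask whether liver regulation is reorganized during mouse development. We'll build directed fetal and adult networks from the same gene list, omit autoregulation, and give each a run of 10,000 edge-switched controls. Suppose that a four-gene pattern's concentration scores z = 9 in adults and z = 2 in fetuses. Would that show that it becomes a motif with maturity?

Each score would be judged against the scatter of its own run, and such a yardstick leaves out whatever changes when the calculation is done afresh. In quantum chemistry, an excited ring's classification as aromatic or otherwise can change with the method despite reassuring diagnostics, for reasons still unsettled.

Your hidden variable is the route each chain takes. Successive networks can stay much alike, usually shrinking the spread and overstating significance. If the adult chain sticks more, you could mistake that for development.

You couldn't conclude it yet: a gap that large can arise between reruns on one network, even with 10,000 controls. Give each stage at least four seeds and report the ranges. Where chains conflict, increase the switching, and leave significance unresolved if that fails. Also test counts, having declared which statistic is primary. Concentration depends on all the other connected four-gene patterns and can point the opposite way, so state which measure reproduces at each stage.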